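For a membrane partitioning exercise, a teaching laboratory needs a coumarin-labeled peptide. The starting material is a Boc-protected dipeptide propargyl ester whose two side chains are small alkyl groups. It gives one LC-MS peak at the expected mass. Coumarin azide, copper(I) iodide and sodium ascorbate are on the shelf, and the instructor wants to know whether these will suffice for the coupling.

A product peak appears when available copper(I) activates the alkyne and joins it to the azide. Metal-binding peptides such as caspofungin can prevent this even after Boc protection, probably by holding copper among their many hydroxyl and amide groups. They warrant a ligand such as 2,2′-bipyridine from the outset, though experience is mixed. This dipeptide has only alkyl side chains and no such cluster, so the usual reagents should suffice.

Dissolve it at 8 mM in DMF under argon with two equivalents of azide. Try 0.2 equivalents of copper(I) iodide and 0.4 of ascorbate. After two hours at room temperature, verify the choice by LC-MS. The alkyne should be giving way to a dye-absorbing peak whose neutral mass is the sum of both reactants. Warm to 60°C if progress is slow, and purify the confirmed product on C18. Should nothing form, test the azide with another simple alkyne to look for bad reagents or oxygen.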